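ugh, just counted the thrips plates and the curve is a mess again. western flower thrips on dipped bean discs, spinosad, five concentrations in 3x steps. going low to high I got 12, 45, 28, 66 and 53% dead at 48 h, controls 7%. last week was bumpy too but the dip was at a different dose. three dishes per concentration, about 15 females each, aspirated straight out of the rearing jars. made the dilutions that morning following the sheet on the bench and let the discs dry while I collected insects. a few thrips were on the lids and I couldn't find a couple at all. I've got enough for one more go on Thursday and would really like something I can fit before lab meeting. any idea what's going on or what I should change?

This looks mostly like sampling noise on a shallow curve, probably made worse by mixed-age thrips and uneven exposure. With 45 insects per dose, each middle point is uncertain by about 15 percentage points either way, and a dip that moves between weeks argues against a fixed error on the sheet. Still, going from 12 to only 53% over an 81-fold range is very flat, so your top dose is also too low.

For Thursday, use six concentrations in 4x steps, starting from your current second dose, which takes the top to about 38 times its present level. If numbers are tight, use five in 5x steps. Set up four or five dishes of ten per dose, plus controls. Pool females from all the jars, as close in age as possible, aspirate gently into small vials, and assign those to dishes at random. Filling one dose at a time can turn a jar difference into exactly this sort of bump.

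Next, keep them on the leaf, because thrips on lids aren't feeding on spinosad. Cut discs to cover the floor, bed them on 1 to 1.5% agar, and use tight lids with thrips-proof mesh. Collect the insects first so that all discs get the same drying time. Count them after loading, score those on lids too, and leave missing ones out of the denominator. Call anything that can't walk when prodded dead.

Poor mixing could also give a wandering dip. Check the sheet's arithmetic once, mix thoroughly at every transfer, include 0.02% Triton X-100 throughout, and swirl before each ten-second dip.

Before then, look at today's individual dishes. One odd dish suggests escapes or coverage, while all three low together suggests that dilution or batch of insects. For lab meeting, fit the dish counts by probit or logit, allowing for control mortality. Bumpy data can still be fitted, so today's run can give you a provisional estimate, though with very wide limits.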